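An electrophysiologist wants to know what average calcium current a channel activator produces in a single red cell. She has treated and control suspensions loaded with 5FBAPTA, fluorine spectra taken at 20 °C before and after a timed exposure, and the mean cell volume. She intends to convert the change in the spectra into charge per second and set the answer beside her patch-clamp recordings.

Each calcium ion carries two charges, so the net current is I = 2 × 96,485 × v × J amperes, where v is cell volume in liters and J is uptake in moles per liter of cells per second. Any proportional error in J passes straight into I.

In a relaxed spectrum, area is proportional to the amount of chelator. Free chelator contributes F at 0 ppm, and its calcium complex contributes B at 5.8 ppm. A third pool, apparently that complex attached to protein, contributes P near 7.3 ppm. Both bound forms hold one calcium per chelator, so the occupied fraction is

f = (B + P)/(F + B + P).

At 20 °C, P merges with the baseline, leaving B/(F + B). This would equal f only if the unseen pool were occupied like the visible one, whereas it appears to be wholly calcium-bound. With P around half of B, a third of the chelated calcium is overlooked. For illustration, visible areas of 90 and 10 suggest 10%, while the true fraction would be 15/105, or about 14%.

The procedure therefore has to recover P.

1. Render hemoglobin diamagnetic with carbon monoxide, and load with ester at about 4 mmol per liter of cells for 100 minutes at 37 °C.
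2. Sample treated and control cells before and after an exposure of t seconds.
3. Wash away any gel, leaked chelator and external calcium using calcium-free saline, then lyse by freezing and thawing.
4. Take relaxed spectra at 37 °C and fit all three areas, preserving the broad component.
5. Obtain total chelator, C, in moles per liter of cells from a known addition of its potassium salt.
6. Evaluate J = Δ(fC)/t, subtract the control value and convert to current.

Because P is assigned indirectly and its size is only roughly known, test that it grows with ionophore-driven calcium entry and completes the chelator balance. Finally, J omits calcium that was pumped out, so the inward channel current may exceed I.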